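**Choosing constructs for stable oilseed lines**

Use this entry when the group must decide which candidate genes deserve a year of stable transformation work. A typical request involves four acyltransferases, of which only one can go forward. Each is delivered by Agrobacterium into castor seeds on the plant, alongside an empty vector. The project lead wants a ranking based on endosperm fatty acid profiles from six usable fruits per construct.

1. **Date flowers at pollination and schedule injection for about day 40.** This choice decides whether there will be anything to rank. Injecting at 20–30 days promises a larger effect, but virtually all such seeds abort before collection. Day 40 combines tolerable survival with maximal oil synthesis, which is fading by day 50.

2. **Reserve enough fruits to absorb losses of 50–60%.** These occur even with good technique. Divide the target by survival and then by the share of survivors expressing. If you assume 0.4 and 0.75, six usable fruits require 20 injections, or 100 across five groups. Replace these assumptions as your records grow.

3. **Dissect a few spares.** The endosperm should be distinct, oily and not yet drying. Variety and temperature alter the pace, and the timing is only lightly validated. When unsure, run days 35, 40 and 45 through to harvest and use the first that supplies enough expressing seeds.

4. **Prepare every culture alike, so that dose does not affect rank.** Pellet AGL1 at an optical density of 0.2 and take it up in an equal volume of MS with 30 g/L sucrose and 100 µM acetosyringone.

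5. **Inject without detaching the fruit.** Enter the endosperm through the wall with a 0.33 mm needle, add a second hole so pressure can escape, and introduce about 300 µL. These amounts have not been optimized.

6. **Track abortion until collection 20 days later.** Early counts flatter survival because many seeds fail late.

7. **Confirm expression, then rank by change from age-matched controls.** Expect modest differences, since oil stored before treatment is included in the measurement.

8. **Report survival beside each rank.** A construct that kills more seeds leaves a selected sample, so repeat its test before committing to stable lines.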